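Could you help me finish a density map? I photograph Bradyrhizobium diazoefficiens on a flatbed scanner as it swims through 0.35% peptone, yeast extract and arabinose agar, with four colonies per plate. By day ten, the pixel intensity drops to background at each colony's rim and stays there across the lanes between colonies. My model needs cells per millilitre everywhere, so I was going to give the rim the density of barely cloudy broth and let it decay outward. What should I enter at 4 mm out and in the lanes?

Start with roughly 10⁷ CFU/ml at 4 mm and 10⁸ in the lanes. A thin, hazy agar layer can hide many cells, and swimmers appear to travel ahead of the rim. Your decay curve would give around 10⁵ at 4 mm, potentially 100-fold too low.

These guides come from one strain and do not define a curve, so calibrate your map with counts. Disperse 100 µl of agar from each of several measured positions in 900 µl of diluent, dilute serially and plate. Divide colonies by plated millilitres times total dilution. Take scanner background from an uninoculated plate.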